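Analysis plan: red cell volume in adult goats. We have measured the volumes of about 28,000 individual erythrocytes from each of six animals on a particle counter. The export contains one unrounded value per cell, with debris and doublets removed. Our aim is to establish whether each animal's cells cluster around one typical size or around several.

Each animal will be analysed separately in R, starting with Hartigan's dip test, `diptest::dip.test(volume)`. A small p-value will count as evidence against unimodality even if a violin plot looks smooth. Default `vioplot` will not decide the question, because it can merge equal groups about 2.5 within-group standard deviations (SD) apart, even with tens of thousands of cells.

We will draw `DataVisualizations::MDplot` beside a finely binned histogram and overlay a Gaussian centred on the median, with SD equal to IQR/1.349. Shoulders or a flat top will be recorded as suggestive only. Small ripples will not count as modes.

To establish sensitivity, we will simulate single groups and pairs separated by 2 to 3 SD at our sample size, applying the same plots and repeating the test about 100 times per setting. Unequal groups are expected to need wider separation.

The report will name the test and plotting function. Negative findings will read "no evidence of multimodality", with the detectable separation. They will not imply one population, since equal Gaussian groups under 2 SD apart form one peak.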